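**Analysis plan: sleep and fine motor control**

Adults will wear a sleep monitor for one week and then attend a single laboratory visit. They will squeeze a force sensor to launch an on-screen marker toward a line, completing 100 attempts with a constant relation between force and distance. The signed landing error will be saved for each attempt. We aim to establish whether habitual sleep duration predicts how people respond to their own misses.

**Outcome.** Each participant's adaptation rate will come from their stable performance only. Newcomers must discover the force scale, and their large, one-sided early errors depress a whole-session rate. If short sleepers start further off, that alone could create an apparent association with error correction.

**Trial selection.** We will estimate the mean of the final ten errors by intercept-only bisquare regression, then extend the window backward one attempt at a time to the beginning. The window of n attempts minimizing the interval width, 2·t(0.975, n−1)·SE, will be retained.

**Estimation.** There we will robustly regress e[t+1] − e[t] on e[t], with an intercept, recording the negated slope, its confidence interval and the attempts included.

**Checks.** Blind to sleep data, we will flag windows that are very short, sloping or away from zero. Because this selection rule rests mainly on simulations, we will also repeat the estimation with later starting points.

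**Main test.** We will regress the rates on sleep duration. Independent noise yields rates near one, so we will interpret them as indices alongside shuffled-error baselines.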